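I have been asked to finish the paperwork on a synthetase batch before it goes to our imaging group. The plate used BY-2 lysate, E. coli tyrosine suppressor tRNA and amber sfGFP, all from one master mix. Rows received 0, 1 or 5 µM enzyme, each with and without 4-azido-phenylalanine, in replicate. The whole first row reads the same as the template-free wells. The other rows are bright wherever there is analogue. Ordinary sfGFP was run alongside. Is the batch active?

My one hesitation with this azide in BY-2 would be that the lysate can apparently charge the suppressor itself. When that happens, fluorescence follows the analogue even if the added protein is useless. But the first row includes wells with analogue, tRNA and no enzyme, and those sit at background. They share a master mix with everything else, so that route contributes nothing measurable on this plate.

I can use the normal comparison, then. I will subtract the template-free reading from every well. At each enzyme concentration, I will take the signal with analogue minus the signal without it and divide by ordinary sfGFP. I will also list the analogue-free values, since the imaging group will want to know about readthrough with natural amino acids.

Provided the replicates agree, I will sign the batch off as active, with no further reactions or correction. The record should name the lysate lot and the tRNA and analogue concentrations, because those are the conditions my conclusion covers.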